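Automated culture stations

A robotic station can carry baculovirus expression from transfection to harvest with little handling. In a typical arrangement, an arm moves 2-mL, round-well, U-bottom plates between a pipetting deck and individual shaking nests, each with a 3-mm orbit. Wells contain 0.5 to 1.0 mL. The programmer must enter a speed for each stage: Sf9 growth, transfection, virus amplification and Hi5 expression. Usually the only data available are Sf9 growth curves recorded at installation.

Enter 1,200 rpm for every stage. A gentler 800 to 1,000 rpm may pass the installation test, yet allow larger cells to sink. These include Hi5 and also Sf9 once infection has swollen them, so the amplification nest needs the full speed too. The value derives from a single laboratory and should be confirmed on the station. Stop nests holding Hi5 and visibly swollen Sf9, and look immediately for sediment. Accept the setting when there is none, viability is preserved and seals are dry. Other orbits or well shapes require separate validation.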